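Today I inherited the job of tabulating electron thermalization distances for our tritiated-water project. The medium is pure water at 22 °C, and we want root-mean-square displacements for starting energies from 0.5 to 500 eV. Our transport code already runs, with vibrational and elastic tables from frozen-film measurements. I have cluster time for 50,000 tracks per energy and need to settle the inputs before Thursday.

I should replace the elastic table below 100 eV with liquid-derived mean free paths and the angular distributions that belong to them. Isotropic scattering with amorphous-ice values lets electrons keep their heading too long, so my distances would come out too large, most seriously under 20 eV. Scaling the table to fit 10 eV would leave both ends of my grid wrong. The vibrational table can stay.

At each energy I'll compute σ_el = 1/(nλ_el) using 33.4 molecules per nm³, then build a cumulative table of (dσ/dΩ)sin θ to invert for polar angles. Azimuths are uniform. My σ_el(1 − ⟨cos θ⟩) should equal the liquid momentum-transfer value, roughly 3–10 times below σ_el.

Labs differ on how well this works, so a pilot run comes first. I'll compare the 0.5–2 eV points with photoinjection distances, and the 8–14 eV points with the 7–8 nm inferred from radiolysis, repeating that with our full secondary spectrum. Any Gaussian spur width needs multiplying by √3. At 500 eV, the continuous-slowing-down range gives me a rough final check.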